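"No mites, eggs or pellets" on a scabies report is easily taken to mean that the slide held no evidence. But scraping cuts mites apart, and readers looking for whole ones may disregard the pieces. Rescanning with that checklist repeats the omission, as repetition does whenever a test recognises too little.

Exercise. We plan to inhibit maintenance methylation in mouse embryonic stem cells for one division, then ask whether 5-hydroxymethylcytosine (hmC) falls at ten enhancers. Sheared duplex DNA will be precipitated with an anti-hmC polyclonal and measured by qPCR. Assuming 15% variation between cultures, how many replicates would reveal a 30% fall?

Solution. Before calculating, notice that the treatment can alter the target's form as well as its amount. A selective detector reports both as loss. The antibody is our slide reader, and the inhibitor our blade, leaving hmC opposite unmodified C where it would have faced methylcytosine (mC). More cultures would probably just make an exaggerated fall more convincing.

This is because an anti-hmC polyclonal can recognise hmC/mC and hmC/hmC but scarcely hmC/C, even when it shows no appreciable binding to mC/mC. The effect is unexplained and sparsely documented, so measure it for your lot by gel shift with matched duplexes.

An antibody can't be retrained as a reader can, so change the sample. Denature before precipitation and include IgG. About five or six cultures per group would suit the stated variation, but fix the number only after estimating that variation with denatured DNA.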